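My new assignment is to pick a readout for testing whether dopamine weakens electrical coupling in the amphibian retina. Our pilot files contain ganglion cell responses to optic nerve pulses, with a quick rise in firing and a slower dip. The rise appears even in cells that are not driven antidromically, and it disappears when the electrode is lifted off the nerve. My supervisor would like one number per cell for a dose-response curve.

The rise is convenient, but my curve might then track how stimulation changes excitability. Needing the nerve while lacking an antidromic spike does not establish network input. First I will block gap junctions with 100 µM meclofenamic acid and follow each phase in the same cells. I expect the dip to disappear and the rise to persist, although the evidence is slim enough that I must check. If so, I will drop the rise and use the dip as a feedback measure, remembering that it also depends on inhibitory synapses.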